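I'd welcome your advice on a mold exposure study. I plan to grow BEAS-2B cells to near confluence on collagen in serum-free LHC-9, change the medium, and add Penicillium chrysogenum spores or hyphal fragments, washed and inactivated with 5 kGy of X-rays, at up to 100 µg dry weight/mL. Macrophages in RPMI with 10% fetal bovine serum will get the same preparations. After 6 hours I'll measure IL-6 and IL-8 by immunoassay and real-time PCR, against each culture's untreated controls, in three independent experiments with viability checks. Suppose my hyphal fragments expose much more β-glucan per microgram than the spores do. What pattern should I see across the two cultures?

Exposed β-glucan activates Dectin-1, which macrophages generally express well, whereas resting spores conceal much of their glucan beneath an outer coat. Irradiated spores cannot germinate and uncover it. BEAS-2B cells have much less Dectin-1, although they can also sense fungal walls through other receptors.

Could the absence of serum silence the epithelial cells? Serum supplies opsonins and accessory proteins, but glucan recognition does not require them, and BEAS-2B cells remain capable of making IL-6 and IL-8 in LHC-9, their normal growth medium. The medium may influence the size of the response, so a gap between cultures cannot be assigned wholly to cell type. However, spores, hyphae and controls share the same medium within each culture, so it is unlikely to reverse their ranking.

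At noncytotoxic doses, expect hyphal fragments to induce more IL-6 and IL-8 per microgram than spores, with mRNA changes often clearer than protein at 6 hours. The difference should be pronounced in macrophages and probably more modest in BEAS-2B cells, where spores may barely exceed the untreated control.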